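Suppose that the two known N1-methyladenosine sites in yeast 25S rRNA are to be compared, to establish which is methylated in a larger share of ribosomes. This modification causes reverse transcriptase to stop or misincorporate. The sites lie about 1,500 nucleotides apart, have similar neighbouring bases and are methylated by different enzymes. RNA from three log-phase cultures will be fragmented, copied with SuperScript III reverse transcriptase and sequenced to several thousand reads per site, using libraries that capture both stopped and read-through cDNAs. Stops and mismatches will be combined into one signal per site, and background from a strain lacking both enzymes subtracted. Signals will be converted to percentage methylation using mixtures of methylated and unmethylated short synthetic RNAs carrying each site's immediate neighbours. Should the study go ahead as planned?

Both sites are heavily methylated in growing yeast, so you may be trying to resolve a gap of only five or ten percentage points. Your depth is enough for that. With 3,000 reads and a signal near 80%, sampling error is about 0.7 points, and three cultures will show the biological variation. Background from fragment ends and natural pauses should also be manageable, since the strain lacking both enzymes measures it at each position.

The conversion to percentages is more demanding, because a methylated base must give the same signal in your standards as in ribosomal RNA. Matching the immediate neighbours covers part of this. However, SuperScript III contacts a longer stretch of template, and real fragments bring their own folding and nearby modifications. Stopped and read-through cDNAs also differ in length and ends, so their relative recovery can differ between a short synthetic RNA and a ribosomal fragment.

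Suppose a site is 90% methylated, and methylated templates give 80% stops, 10% mismatches and 10% normal reads. A hundred molecules then yield 72 stops, nine mismatches and 19 normal reads, a signal of 81%. If stops from the real fragment are recovered half as efficiently as those from its standard, you count 45 events among 64 reads, or 70%. Your calibration would report 78% methylation, so this site would appear to trail an accurately measured one at 85%. That twelve-point error is over ten times your sampling error and would recur in every culture. The double mutant cannot expose it, because it has no methylation there to detect, and your standard curves could still look excellent.

I would not go ahead with sequencing alone deciding the ranking. I am fairly sure that site-specific bias could rival the true difference, although I cannot say which site it would favour. Isolate a fragment spanning each site by nuclease protection, and base your comparison on its N1-methyladenosine content measured by quantitative mass spectrometry.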